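In adult rhesus prefrontal area 46 and cingulate area 24, the pyramidal marker SMI-32, an antibody against neurofilament H, also labels the dendrites of some large multipolar cells that express the receptor ErbB4. Most SMI-32-positive cells lack ErbB4. Counting every overlap as pyramidal expression would therefore assign the receptor to pyramidal neurons on the strength of cells that do not look pyramidal.

These cells are probably interneurons, like the wider cortical ErbB4 population, but it isn't established that they are GABAergic. They could instead be atypical or obliquely cut excitatory neurons.

Before calling sparse overlap pyramidal, stain the same area with an independent principal-cell marker. For ErbB4, pair mouse SMI-32 at 1:2000 with rabbit anti-ErbB4 mAb-10 at 3 µg/ml. On separate sections, pair rabbit anti-neurogranin at 1:2000 with mouse anti-ErbB4 mAb-77 at 3 µg/ml. In area 24, ErbB4 overlaps with SMI-32 but not detectably with neurogranin. However, the second pairing examines different cells and stains ErbB4 more weakly, and neurogranin misses some principal neurons. As a precaution, confirm that the large cells remain visible, or try keeping the target antibody and protocol constant, using markers from a different host than that antibody.

Next, examine the double-labeled cells by confocal microscopy. Judging shape is workable, though not shown to be better than other tests. Try tracing dendrites back, looking for a pyramidal soma and a dominant apical dendrite. Leave isolated processes unclassified.

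To test identity directly, or in another system, repeat the target and SMI-32 stain, adding anti-GAD67 from a third host species. Use nearby pyramidal cells and interneurons as controls, and single stains to exclude bleed-through. Inspect single confocal planes, because GAD67-positive terminals also ring pyramidal somata. GAD67 inside a double-labeled soma supports interneuron identity, so exclude that cell from pyramidal counts. Parvalbumin is weaker evidence, because some pyramidal neurons express it. If GAD67 is absent, or no double-labeled cells reappear, leave identity unconfirmed.

How common these cells are, and whether the problem extends to other targets or species, isn't established. Overlap also occurs on thin, unidentified neurites in sensory cortex and occasionally in the subcortical amygdala, where it may reflect expression outside interneurons.

SMI-32 remains suitable for mapping areas and layers and for identifying unmistakable pyramidal neurons, such as Betz cells. If a knockout-validated antibody labels many SMI-32-positive cells with clear pyramidal somata and apical dendrites, report pyramidal expression. For sparse, ambiguous cortical overlap, write "pyramidal" only when shape and the independent marker both support it. When neither does, write "multipolar neurons," reserving "interneurons" for GAD67-positive cells. Report conflicts as unresolved.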